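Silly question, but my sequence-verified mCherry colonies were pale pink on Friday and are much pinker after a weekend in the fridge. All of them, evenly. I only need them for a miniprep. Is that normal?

Yes, that's completely normal, so go ahead with your miniprep. After mCherry is made, it has to form its chromophore through a fairly slow reaction that needs oxygen. That carries on in the fridge after growth has stopped, so protein that was colourless on Friday has had the weekend to turn pink. Even colour across all the colonies is just what you'd expect from a good clone, and a few days at 4 °C won't have harmed the plasmid.

Pick one well-isolated colony into 3 to 5 mL of LB with the usual antibiotic, shake it at 37 °C for 12 to 16 hours, and prep it as you normally would. There's no need to restreak or resequence because of the colour change.

The overnight culture may look paler than the plate, since much of its protein will be newly made. You may also get a pink pellet, but the protein is removed during the prep and won't affect your DNA.

If you don't have a glycerol stock yet, mix 500 µL of the culture with 500 µL of sterile 50% glycerol before spinning down the rest, and put it at −80 °C to save yourself a transformation later.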